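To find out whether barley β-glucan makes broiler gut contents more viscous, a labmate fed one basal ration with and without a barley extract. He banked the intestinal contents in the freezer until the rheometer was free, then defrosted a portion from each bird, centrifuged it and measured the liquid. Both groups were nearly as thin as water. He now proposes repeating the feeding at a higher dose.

Most people would raise the dose first, but the new samples would pass through the same freezer. Freezing and thawing can conceal virtually all the thickening from β-glucan, probably by leaving it aggregated, so his readings cannot rule out an effect.

He should thaw and mix the remaining material, spin it at 12,000 × g for 10 minutes and split each supernatant. One half stays unheated. The other is sealed, heated at 80°C for 10 minutes, mixed and cooled. Control samples need exactly the same treatment, as heating can about double their viscosity. He should read everything at one temperature and shear rate, report both halves, and take heated barley minus heated control as the effect. A log scale will help with the statistical spread.

Any difference shows thickening capacity that heat can recover, which may differ from viscosity in the bird. The evidence is limited and comes from pigs, so he should check a few broiler samples both fresh and after storage.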